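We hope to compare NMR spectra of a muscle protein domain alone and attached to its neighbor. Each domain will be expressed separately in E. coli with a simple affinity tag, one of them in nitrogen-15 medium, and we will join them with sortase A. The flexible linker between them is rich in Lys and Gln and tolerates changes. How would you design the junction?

Follow the normal sortase rules. Lys and Gln matter when they directly precede an Mxe GyrA intein, where cleavage inside cells can cost about half the fusion. That finding comes from one protein and varies between labs, so intein users should check it. Your constructs contain no intein and need no such screen.

Put the sortase recognition motif at the first domain's C-terminus, and expose an N-terminal glycine on the second. Incubate both with the enzyme in its usual buffer, purify the joined protein, confirm its mass, and record your spectra.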